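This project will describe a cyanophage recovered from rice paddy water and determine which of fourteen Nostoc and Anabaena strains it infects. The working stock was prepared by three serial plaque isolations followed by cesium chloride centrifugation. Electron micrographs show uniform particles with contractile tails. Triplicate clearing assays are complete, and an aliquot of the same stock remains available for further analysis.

The unit of reporting will be the stock until its composition is established. Genomically different phages of identical appearance can survive this purification together and share individual plaques, so clearing could reflect either member. The frequency of such mixtures is unknown, and we will test for one directly.

The primary analysis will be a genome count. We will deeply sequence DNA from nuclease-treated particles in the remaining aliquot and assemble all clean reads de novo. Every viral contig will be retained, coverage compared and unmapped reads examined. Each separate circular assembly with its own terminase, portal and capsid genes will count as a phage.

If one genome explains essentially all viral reads, we will assign the results to one phage within the detection limit and omit mixture testing.

If several genomes appear, lysates from fresh single plaques will undergo PCR specific to each large terminase gene. Single-marker lysates will be propagated, resequenced and assayed again. Inseparable markers will be reported as co-occurring phages. Uninfected host will be tested with the same primers for a resident prophage.

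A cleared strain will count as a host only if the titer rises. For mixtures, genome-specific quantitative PCR will identify which member increases over the inoculum.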